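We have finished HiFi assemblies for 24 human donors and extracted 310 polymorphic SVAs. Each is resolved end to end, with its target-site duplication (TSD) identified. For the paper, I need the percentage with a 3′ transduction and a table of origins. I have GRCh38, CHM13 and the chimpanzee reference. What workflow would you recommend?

These events arise when an SVA transcript continues into flanking DNA and that extension is copied into a new site. The first flanking bases are the parent's TSD, and sometimes little else travels. Expect real segments as small as 9 bp, along with longer ones shared among siblings. The customary 30 bp minimum and single-hit rule would lose these.

First, use subfamily consensus alignments to isolate whatever lies between each SVA and its own downstream TSD. Discount poly(A) with scattered substitutions, but keep repeats.

Next, take insertions whose extra bases are too short to map and align them whole against similar SVAs plus flanks, drawn from both human references and your donors. Make a call when those bases match from the start of the parent's downstream TSD. Otherwise, record them as unresolved.

Map the longer segments, piecewise if composite. Eliminate hits that end in poly(A) or share a TSD pair with an SVA, then check the survivor in chimpanzee. A clear origin counts even without a source element.

Finally, count each insertion once and publish percentages with and without short calls. Their false-positive rate is not established, so check against unrelated SVA flanks.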